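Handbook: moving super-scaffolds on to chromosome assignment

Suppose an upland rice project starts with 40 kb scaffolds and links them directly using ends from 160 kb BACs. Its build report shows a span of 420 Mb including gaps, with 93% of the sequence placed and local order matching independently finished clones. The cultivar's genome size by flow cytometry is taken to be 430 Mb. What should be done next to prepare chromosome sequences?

A super-scaffold's span is the sum of its sequence and the gaps inferred from clone lengths. When RePS links 30 kb rice scaffolds with BACs four to six times longer, that sum can come out nearly double, even with dense ends. Such a build needs intermediate links before the BACs, for example order, orientation and spacing from a close, collinear relative. The report here describes a sound build, so continue normally.

1. Record the span beside the independent estimate. At 420 Mb against 430 Mb, with gaps already counted, it shows no inflation.
2. Record the placed fraction. With 93% included, the normal span is not a product of leaving much of the sequence out.
3. File the finished-clone comparison, because it supports local order in a way that widely spaced markers cannot.
4. Keep the existing joins. Span, placement and local order all pass, so there is no call to borrow links or make a fosmid library.
5. Anchor the super-scaffolds to the genetic map, reviewing marker order as usual, and build the chromosome sequences.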